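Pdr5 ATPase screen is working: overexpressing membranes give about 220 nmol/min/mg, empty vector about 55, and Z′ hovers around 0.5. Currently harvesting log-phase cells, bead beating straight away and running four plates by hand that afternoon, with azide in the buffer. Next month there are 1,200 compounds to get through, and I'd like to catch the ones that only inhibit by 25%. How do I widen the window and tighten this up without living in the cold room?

Make one large membrane batch from starved cells, freeze it in single-use aliquots, and screen in duplicate. Reducing scatter will probably gain you more than extra signal. At Z′ 0.5, assuming similar scatter in both controls, 25% inhibition is about three standard deviations, so a three-SD cutoff would miss half of those hits in single wells.

- Hold the washed cells in ice-cold water for an hour before bead beating. Much of your 55 may be the proton pump Pma1, and starvation plus one freeze-thaw can leave it undetectable in crude membranes. More may survive at −80 °C, so check with identically handled empty-vector membranes and subtract what remains.

- Pool enough preps for the screen and retests, plus 50% spare. Snap-freeze in buffer with 10% glycerol and store at −80 °C. Pdr5 can lose up to half its activity in storage, so compare fresh and thawed material before scaling up, and match storage times for the controls.

- Lower any remaining background by trying pH 9 to 9.5, where Pdr5 remains active and Pma1 contributes little. Keep the azide, and test 50 mM potassium nitrate and 0.2 mM ammonium molybdate against vacuolar ATPase and phosphatases. Avoid vanadate, which also inhibits Pdr5.

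- Check a no-membrane blank. If it accounts for much of the 55, use cleaner ATP and shorten the time between adding acid and reading.

- Start around 3 mM ATP with magnesium in slight excess, and choose protein and time to stay linear, with under 10 to 15% of the ATP consumed.

- Dispense well-mixed membranes from one suspension, and start and stop in the same order with a multichannel. Prewarm plates and match DMSO everywhere, ideally at 1% or less.

- Give every plate eight DMSO wells and eight fully inhibited wells, using about 20 µg/ml oligomycin, and normalise within each plate.

That leaves 80 compounds per 96-well plate, so duplicates on separate plates take 30 plates, or about eight afternoons at your current pace.

First run a pilot with an oligomycin dose giving roughly 25% inhibition, aiming for Z′ near 0.7. If background still limits you, enrich plasma membranes once for the whole batch. In the screen, retest anything averaging over 15% inhibition, then confirm with dose responses and a phosphate-spiked well without membranes to catch interference with the colour.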